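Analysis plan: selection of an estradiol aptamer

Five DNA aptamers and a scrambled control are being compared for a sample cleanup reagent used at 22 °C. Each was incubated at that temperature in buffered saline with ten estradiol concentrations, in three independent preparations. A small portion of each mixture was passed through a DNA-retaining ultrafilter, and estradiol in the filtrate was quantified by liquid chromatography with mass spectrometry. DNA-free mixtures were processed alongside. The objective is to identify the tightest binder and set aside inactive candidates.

Candidates will be ranked by standard equilibrium analysis at 22 °C. Screening across temperatures matters when the signal comes from refolding, as in aptamer transistors, where a response may disappear or invert although the ligand remains bound. Here, mass spectrometry measures unbound estradiol directly. The filter retains the complex regardless of its fold, so there is no shape-dependent null or polarity to establish. The assay temperature also matches the intended use.

1. Peak areas will be normalized to an internal standard and converted to concentrations with a standard curve. Values below the quantification limit will be flagged.
2. Recovery f will be calculated from the DNA-free mixtures as filtrate concentration divided by added concentration. Low or erratic recovery will prompt a repeat with a less adsorptive membrane. DNA retention and sufficient incubation time will also be verified.
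3. Free estradiol will be calculated as c = filtrate concentration/f. Bound estradiol will be the total concentration minus c.
4. Nonspecific binding will be estimated from the scrambled control as a linear function of c and subtracted, leaving specific binding B.
5. Each preparation will be fitted by nonlinear regression to B = Bmax·c/(KD + c). Residuals will be inspected, and Bmax will be compared with the DNA concentration as a check on the active fraction. Curves that do not approach saturation will be reported as giving only a bound on KD.
6. Log KD will be averaged across preparations and reported with a 95% confidence interval.
7. Candidates indistinguishable from the scrambled control will be classed as having no detectable binding under these conditions and set aside.
8. The candidate with the lowest KD will be selected. If the leading candidates cannot be distinguished, the higher active fraction will decide.

The conclusions will apply to this buffer at 22 °C, and the chosen reagent will be checked for recovery in spiked samples before routine use.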